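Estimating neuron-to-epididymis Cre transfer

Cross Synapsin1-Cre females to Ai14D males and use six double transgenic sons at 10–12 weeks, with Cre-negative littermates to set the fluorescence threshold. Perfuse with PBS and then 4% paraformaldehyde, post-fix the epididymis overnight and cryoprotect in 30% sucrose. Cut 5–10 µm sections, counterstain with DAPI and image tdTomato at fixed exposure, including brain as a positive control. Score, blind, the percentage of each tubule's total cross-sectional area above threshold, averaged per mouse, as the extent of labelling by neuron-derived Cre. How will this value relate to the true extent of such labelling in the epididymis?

Your threshold assumes that the sons differ from their Cre-negative littermates only in receiving Cre from neurons. However, Synapsin1-Cre is also active in the male germ line. Passing it through the mother largely avoids inheriting an already recombined reporter, but each son still expresses Cre in his own testes, where his germ cells also carry Ai14D.

By 10–12 weeks, the epididymal lumen is packed with the products of those cells. Sperm retain little cytoplasm, but tdTomato is bright and stable, and cytoplasmic droplets and shed germ-cell material can carry it. Perfusion does not remove these contents. The littermates account for autofluorescence but have no recombined sperm, so this signal will not cancel, and the brain control cannot reveal it. Because you score the whole cross-section, and the lumen can occupy half or more of a caudal tubule, the contribution could rival or exceed any epithelial labelling. Variation in lumen size also changes your denominator between regions.

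Expect the value to overestimate labelling by neuron-derived Cre, especially in the cauda, and possibly to be positive with no transfer at all. Score tdTomato-positive epithelial cells as a fraction of epithelial cells, excluding the lumen and surrounding nerve fibres, and report luminal signal separately. Examine testis sections and isolated sperm to confirm the source. Even epithelial labelling could reflect local expression or Cre arriving from the testis, so attributing it to neurons needs a source restricted to them, such as Cre delivered locally to the brain by a neuron-specific vector.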